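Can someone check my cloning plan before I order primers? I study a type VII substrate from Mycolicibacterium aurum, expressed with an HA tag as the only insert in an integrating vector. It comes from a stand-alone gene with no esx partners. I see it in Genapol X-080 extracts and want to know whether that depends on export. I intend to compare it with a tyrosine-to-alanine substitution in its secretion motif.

Most people would start with that motif substitution, and here it is a sensible choice. The reason to hesitate arises with substrates encoded alongside their own esx pair, where the mutant can disappear from the medium yet stay extractable, making deletion of the pair preferable. Yours has no such partners, so order the primers. Run cells, supernatant, extract and extracted pellet for both strains with your usual lysis and surface markers. Accept the mutant as your negative once it is detectable in cells and absent from both extract and supernatant.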